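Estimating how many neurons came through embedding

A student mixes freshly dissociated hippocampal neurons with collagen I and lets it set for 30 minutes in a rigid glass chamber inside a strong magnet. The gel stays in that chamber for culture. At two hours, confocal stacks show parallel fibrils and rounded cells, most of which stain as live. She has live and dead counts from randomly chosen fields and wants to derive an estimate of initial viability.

The rigid chamber never changes shape. Early stains can give false reassurance when a stretched silicone mould is released around set collagen, since most neurons may die over the next three days. Nothing compresses this gel, so ordinary counting serves.

Suppose each of N sampled cells is alive with probability p, and live and dead cells are equally detectable. The expected live count L is then Np. With D dead cells, N = L + D, so the estimate of p is L/(L + D). She should report that fraction as two-hour viability.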